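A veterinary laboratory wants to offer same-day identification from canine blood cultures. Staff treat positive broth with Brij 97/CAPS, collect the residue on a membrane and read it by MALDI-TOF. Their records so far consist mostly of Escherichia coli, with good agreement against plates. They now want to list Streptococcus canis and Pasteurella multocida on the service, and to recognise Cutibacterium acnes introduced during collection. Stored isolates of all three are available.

Test each target's tolerance of the buffer before listing it.

**1. Why can the laboratory not simply approve the Gram-positive species?**

A thick wall is no guarantee. C. acnes has one, yet this preparation can prevent its identification altogether, and it often fails with Neisseria meningitidis too. The buffer reportedly breaks these cells open, and their contents escape through the filter. Support for that explanation is thin and findings vary among laboratories, so all three targets need checking locally.

**2. How should the check be run?**

Confirm that colonies of each isolate identify, which rules out a database problem. Seed bottles containing canine blood, using E. coli as the positive control. When they flag, combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Pipette twenty times and leave for two minutes at room temperature. Filter, wash three times and spot in duplicate. Apply 0.5 µL of formic acid, let it dry and add 1 µL of matrix. Score agreement with subculture for each species, since plentiful E. coli successes could conceal another organism's total failure.

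**3. What should follow a failed identification?**

For occasional misses, look for too little material on the spot, or for haemoglobin peaks near 15, 7.5 and 3.7 kDa, which indicate inadequate washing.

For consistent misses, divide a blood-free suspension equally, treat one half with buffer and the other with saline, and filter both. Compare spectra and count by microscopy, because intact cells can be identified even when dead.

Relative recovery = cells retained after buffer ÷ cells retained after saline.

Failure with buffer alone calls for a different, validated preparation. Longer exposure or harsher extraction will not help. Meanwhile, identify colonies grown from untreated broth, anaerobically for C. acnes. Keep subcultures even for approved species, as mixed bottles usually yield only one name.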